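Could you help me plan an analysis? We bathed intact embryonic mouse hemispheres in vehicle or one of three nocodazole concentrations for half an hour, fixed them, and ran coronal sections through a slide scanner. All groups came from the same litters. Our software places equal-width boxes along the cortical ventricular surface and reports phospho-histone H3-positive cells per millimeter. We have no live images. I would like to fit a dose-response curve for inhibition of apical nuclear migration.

Go back to the whole-section scans before fitting. Half an hour of nocodazole can leave the cortical wall thinner and its apical border some 20–30% longer. Your boxes would register that as roughly 20% inhibition even with mitotic numbers unchanged.

1. Choose sections at matching rostrocaudal levels, and trace the ventricular contour between the same anatomical landmarks.
2. For each concentration, calculate s as treated length divided by littermate control length. Findings vary between labs, and intact hemispheres may behave differently from slices, so check every dose.
3. Multiply each treated density by its s. Fit the curve to these values, propagating the error in s, and show the raw densities and factors alongside.
4. Look for wall thinning as confirmation. In spare tissue, measure ZO-1 endfoot areas en face. If spreading is equal in both directions, multiply by s² instead for sections of constant thickness.

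Label the result as apical mitotic abundance. Because the drug can also delay mitotic exit, a curve for migration itself would require tracking living nuclei.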